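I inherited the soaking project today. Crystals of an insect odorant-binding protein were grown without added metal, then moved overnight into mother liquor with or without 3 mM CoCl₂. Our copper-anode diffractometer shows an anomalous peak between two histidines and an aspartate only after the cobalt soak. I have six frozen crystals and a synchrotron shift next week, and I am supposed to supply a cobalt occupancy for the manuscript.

Before I quote an occupancy, I need to know whose it is. The blank soak tells me that the salt is needed, but zinc from the solutions or plasticware could still share the site or dominate it. A jump at cobalt's edge would prove only that some cobalt is there, so I must reserve time for zinc.

I'll start with an emission spectrum at 12 keV, which lists metals without locating them, and then scan the edges. One crystal will give me low-dose datasets near 7.66 and 7.76 keV for cobalt, at 9.60 and 9.70 keV for zinc, and around the edge of any other metal detected.

My maps need identical phases and resolution. Since heights in σ depend on noise, I'll use A = f″(S) × site peak / mean sulfur peak, looking up f″ at each energy. Dividing each jump in A by that element's jump in f″ gives me a rough occupancy.

If both edges respond, I'll report both metals. If the zinc data are poor, cobalt stays provisional. I have little evidence on how often zinc intrudes, so these crystals must answer for themselves.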